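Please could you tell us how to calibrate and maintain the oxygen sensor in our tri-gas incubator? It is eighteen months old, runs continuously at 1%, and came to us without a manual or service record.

Start by checking it against an independent, calibrated oxygen meter, and request the manual using the model and serial number. Ask which sensor it has: galvanic cells typically last one to two years, so I'd replace one now, whereas zirconia lasts much longer.

To calibrate, move your cultures, turn off nitrogen and CO2, air the chamber and let it stabilise at 37°C. Run the air calibration, usually 20.9% dry or about 19.6% fully humidified, following the manufacturer's convention. Return to 1% and verify, aiming for agreement within about 0.2 percentage points. If it fails, have it checked with certified 1% gas or serviced.

Log a check monthly, recalibrate quarterly, and keep condensation and disinfectant off the sensor. Track nitrogen use too, because a sudden rise suggests a leaking seal or sensor drift.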